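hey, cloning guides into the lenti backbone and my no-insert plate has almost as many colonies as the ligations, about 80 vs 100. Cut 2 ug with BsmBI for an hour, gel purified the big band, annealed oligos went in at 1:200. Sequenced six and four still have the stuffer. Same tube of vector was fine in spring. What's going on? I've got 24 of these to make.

Your vector is most likely incompletely digested, since the stuffer is surviving. Singly cut plasmid runs close to the backbone and recloses very efficiently. If that tube is uncut plasmid that digested well in spring, suspect tired BsmBI first, then the reaction conditions or an overloaded gel.

1. Digest 500 ng each with old and fresh enzyme, and run them beside uncut plasmid. Better stuffer release with fresh enzyme (about 2 kb in lentiGuide or lentiCRISPRv2) settles it. If both fail, reprep the plasmid.
2. Cut 2 ug with 20 units of fresh enzyme in 50 ul for three hours. BsmBI-v2 needs 55°C, while Esp3I needs 37°C and DTT.
3. Dephosphorylate only if your oligos are phosphorylated, or they won't ligate.
4. Run a wide lane well down a 0.8% gel and cut narrowly, avoiding the band's upper edge.
5. Test two guides and a no-insert control with 50 ng vector each. Your 1:200 dilution is fine. Once you see tenfold over background, do the rest and pick two colonies each.

If background persists, switch to Golden Gate with Esp3I and T4 ligase, finishing with a digestion step to linearise leftover parent.

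Your existing plates are also worth rescuing if the other two clones were correct. Screen eight colonies per guide by PCR across the stuffer, and sequence those giving the short product.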